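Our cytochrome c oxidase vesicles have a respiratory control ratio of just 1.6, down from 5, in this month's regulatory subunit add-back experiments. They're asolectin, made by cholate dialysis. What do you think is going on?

My best bet is that detergent added with the subunit is making the vesicles leak protons. Compare untreated vesicles, vesicles plus matched subunit buffer, and the full add-back, each with and without valinomycin plus FCCP.

If buffer alone raises the coupled rate, add less detergent or bind the subunit before dialysis. If only the subunit does, try Bio-Beads before concluding that it uncouples, since spin concentrators also concentrate micelles.

If untreated vesicles are leaky too, suspect oxidised asolectin or residual cholate. Remake them with fresh, acetone-washed lipid and an extra overnight dialysis change.

If the uncoupled rate has fallen instead, replace the ionophore stocks, then assay the oxidase in detergent with and without subunit, as you could be seeing real inhibition.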